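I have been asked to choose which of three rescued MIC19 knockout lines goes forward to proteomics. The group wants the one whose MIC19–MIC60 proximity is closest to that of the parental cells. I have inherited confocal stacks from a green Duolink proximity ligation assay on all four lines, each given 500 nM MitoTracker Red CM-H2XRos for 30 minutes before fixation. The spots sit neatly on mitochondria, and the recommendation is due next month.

My choice rests on the counts, and these came from dye-loaded cells. This MitoTracker treatment can lower spot numbers. Its uptake follows membrane potential, which may have recovered differently in each line, so equal dosing may still leave me with the wrong winner. The evidence is thin and gives neither the size nor the cause of the loss, so I cannot correct the old numbers. Those images can support localization, but I need new counts.

First, I will seed two parallel sets of coverslips for every line in each independent experiment. The counting set gets no MitoTracker. Neither do its negative controls, which will be primary antibody omission and the unrescued knockout. Only the localization set gets the dye, at 500 nM for 30 minutes while alive.

Next, I will fix both sets in 4% paraformaldehyde, permeabilize with 0.1% Triton X-100, and carry them together through blocking, overnight primaries, PLUS and MINUS probes, ligation and amplification, then mount with DAPI.

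From the dye-free set I will collect whole-cell z-stacks, make maximum projections, apply one threshold chosen from the negatives, and divide total spots by nuclei. In the stained set I will judge overlap in single planes, because projections can create false overlap. Those cells stay out of my counts.

A line could also look rescued simply by having more mitochondria. I will measure mitochondrial volume per cell in the stained set or, if potential differs, area by immunofluorescence on extra coverslips. If content varies, I will also report mean dye-free spots per cell divided by mean content per cell.

To see whether the dye mattered here, I can image both sets identically and calculate, for each line, one minus the ratio of stained to unstained spots per cell. My recommendation will come from the dye-free counts, read alongside mitochondrial content.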